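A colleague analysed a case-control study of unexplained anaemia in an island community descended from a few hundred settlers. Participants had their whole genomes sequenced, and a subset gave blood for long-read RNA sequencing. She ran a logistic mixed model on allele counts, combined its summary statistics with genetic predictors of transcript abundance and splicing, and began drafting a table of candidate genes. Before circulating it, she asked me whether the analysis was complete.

Data like these arise when a few founder haplotypes become common enough for people to inherit the same one from both parents. Each copy may shift splicing equally, while illness appears only with two. An allele-count test dilutes that association with healthy carriers, and every gene-level result inherits the loss.

My main request was to change the statistics entering S-PrediXcan and colocalization. She should add scans coded 1/0/0 and 0/0/1, retain whichever gives each variant the lower P value, and flip 1/0/0 effects so that they refer to the alternate allele. At loci where these outperform the additive scan, both tools should receive the recessive statistics with no significance filter. Her dosage predictors need no retraining, since they can still track the haplotype responsible. Loci that fit additively keep their original statistics.

She should then apply Bonferroni correction separately to genes and intron clusters and demand PP.H4 above 0.8. Support for this approximation comes from one cattle breed, and its calibration is unestablished, so I also asked for a quantile-quantile plot excluding the peaks.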